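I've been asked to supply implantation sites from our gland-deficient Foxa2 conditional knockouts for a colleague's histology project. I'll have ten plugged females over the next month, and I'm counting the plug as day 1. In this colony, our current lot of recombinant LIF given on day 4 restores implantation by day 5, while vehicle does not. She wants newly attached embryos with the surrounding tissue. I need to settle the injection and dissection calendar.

The calendar hangs on when this uterus can respond to LIF. Lacking glands doesn't settle that alone. Sav1(f/f) Pgr-Cre females are gland-deficient too, and they approach receptivity about a day late, so they need their LIF on day 5. If I had an untested line, I would run both days against vehicle before writing off a rescue.

But I already have the answer for these animals. Day 4 LIF gives sites by day 5, and vehicle doesn't. That is on-time attachment that depends on the injection, in the colony and with the protein lot I'll be using. A day 5 group would use up females without changing my choice, since I would keep a working day 4 schedule anyway.

So I'll log each plug, give our established dose on day 4, and inject 100 µL of 1% Chicago Blue in saline intravenously on day 5. Then I'll cut out the blue bands and fix them for her. All ten females go on the usual schedule.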